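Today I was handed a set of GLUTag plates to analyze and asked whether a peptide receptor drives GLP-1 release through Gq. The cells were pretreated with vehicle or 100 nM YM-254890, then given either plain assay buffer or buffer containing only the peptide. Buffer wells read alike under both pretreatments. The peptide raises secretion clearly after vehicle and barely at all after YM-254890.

Could the inhibitor be suppressing a background stimulus? That happens when GLUTag secretion is driven with forskolin/IBMX, even at this dose, and I would then move to 300 nM of the phorbol ester PMA. Here the peptide is the sole stimulus and basal release is steady, so that concern does not apply.

I will do the ordinary analysis, dividing peptide wells by their matching buffer wells and comparing vehicle with inhibitor across independent runs. If the loss of response is consistent, I will report that it supports Gq involvement.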